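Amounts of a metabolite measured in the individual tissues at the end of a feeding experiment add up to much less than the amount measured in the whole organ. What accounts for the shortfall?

Most likely the metabolite was lost while the tissues were being separated. Dissection takes time and wounds cells, so compounds leak onto the blade or into the rinse and meet glycosidases and oxidases, whereas the whole organ is usually frozen intact. The remedy is to work quickly and cold, avoid rinsing and freeze each piece immediately, or to dissect freeze-dried material.

If the tissues were separated before feeding, suspect the incubation too. Isolated lupin epidermis, for example, can lose nearly all its alkaloids within hours in medium and falsely appear inactive. Other tissues may differ, so compare the unlabeled metabolite before and after incubation. If it falls, feed the whole organ and dissect only at harvest.

Next, some of the organ may never have been collected. Veins, sap and apoplastic fluid are easily left out, and after feeding they can hold much of a recently supplied compound. Unabsorbed feeding solution also inflates the whole-organ figure if you are measuring the compound you fed, so rinse all organs alike before cutting.

The other candidates are arithmetic and analysis. Multiply each concentration by that tissue's total mass before adding, use the same fresh or dry weight basis, and check that the masses sum to the organ's. Small samples can also suffer greater extraction losses, and ion suppression differs between tissues. An internal standard added at extraction, ideally an isotopologue distinct from your tracer, corrects for both.

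To tell these apart, split matched organs three ways. Freeze one set intact, dissect the second and pool all the pieces, and dissect the third for separate extraction, keeping rinses and scraps as their own fraction. If the pooled pieces fall short of the intact organ, dissection is responsible, with metabolite in the rinse indicating leakage and its absence suggesting degradation. If only the separate tissues fall short, look at recovery, suppression and the calculation. If only the labeled form is depleted, suspect continued turnover during dissection.

Should the gap persist, use the intact organ for the total and report the tissue distribution alongside its percentage recovery. Avoid scaling up to 100%, since losses are rarely equal across tissues.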